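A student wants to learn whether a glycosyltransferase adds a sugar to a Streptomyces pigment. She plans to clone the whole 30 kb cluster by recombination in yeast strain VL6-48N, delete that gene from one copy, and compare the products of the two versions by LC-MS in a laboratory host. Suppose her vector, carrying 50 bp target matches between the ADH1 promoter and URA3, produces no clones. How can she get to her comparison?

**1. What must change before she can make the deletion?**

She needs an intact clone, so she should rebuild the vector with 1 kb arms flanking the whole promoter–URA3 cassette. The arms must match the cluster boundaries on one restriction fragment, in genomic order and orientation. Only a short linker with a unique cut site stays between promoter and gene, and the backbone carries no other URA3. This layout captures Streptomyces clusters that short hooks miss.

**2. Why not enlarge the hooks in place, or drop URA3?**

The gap holds only about 130 bp. Without counter-selection, difficult clusters yield much empty vector and few or no correct clones. With the arms outside, reclosure restores URA3 and makes 5-fluoroorotic acid (5-FOA) lethal, while capture discards the cassette.

**3. How does she obtain a trustworthy parent for both LC-MS samples?**

She cuts the linker, transforms spheroplasts with vector and digested genomic DNA, and selects for the backbone marker on 5-FOA. Some survivors are still wrong, so she checks both ends and the middle by PCR and makes her deletion in a clone positive for all three.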